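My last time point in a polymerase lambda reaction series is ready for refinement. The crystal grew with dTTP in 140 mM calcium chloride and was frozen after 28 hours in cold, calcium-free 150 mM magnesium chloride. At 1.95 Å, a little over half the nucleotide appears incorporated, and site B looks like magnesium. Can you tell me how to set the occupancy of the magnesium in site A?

Maps like yours combine product accumulated over many hours with whichever metals were bound at freezing. Site B can also exchange well ahead of A. Your catalytic site could therefore still be about three-quarters calcium.

Enter calcium and magnesium there as alternatives at 0.7 and 0.3. Let them refine, unlinked to product or site B, with their sum limited to one and B-factors comparable to the coordinating oxygens. Few structures underpin this expectation, so restart from different values and seek calcium's anomalous signal before reporting approximate fractions.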